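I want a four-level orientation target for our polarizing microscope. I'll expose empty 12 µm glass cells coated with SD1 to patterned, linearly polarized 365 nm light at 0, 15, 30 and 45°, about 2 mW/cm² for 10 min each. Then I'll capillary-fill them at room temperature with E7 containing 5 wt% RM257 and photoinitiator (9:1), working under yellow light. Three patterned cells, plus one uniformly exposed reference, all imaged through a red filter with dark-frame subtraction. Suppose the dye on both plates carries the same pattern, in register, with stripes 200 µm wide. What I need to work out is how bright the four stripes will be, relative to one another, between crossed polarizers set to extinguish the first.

With matching patterns on both plates, each stripe is an untwisted retarder. Its transmission is proportional to sin²(2θ) × sin²(πΔnd/λ), where θ is measured from the first stripe. SD1 aligns perpendicular to the UV polarization, but that common 90° offset changes nothing.

The filling mixture could in principle disturb the dye, but SD1 is an ionic sulfonate with little solubility in E7, and RM257 should remain unpolymerized under yellow light. Room-temperature flow may leave streaks, though your dose of 1.2 J/cm² should give enough anchoring for the stripes to settle. Their boundaries should extend over roughly a cell thickness, which is small against 200 µm.

The red filter protects the rewritable dye and the photoinitiator, provided it sits before the sample. It also selects the retardation factor, and here your numbers are awkward. E7's birefringence in the red is roughly 0.21, giving about 2.5 µm, or almost exactly four waves near 630 nm. A narrow filter there could make all four stripes dim. This factor is common to the stripes, so it preserves their ideal ratios, but near the null, leakage and small gap variations would spoil the measurement. A broad red filter is more forgiving.

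Expect relative brightnesses of 0 : 0.25 : 0.75 : 1 for the 0, 15, 30 and 45° stripes, measured at their centres with a linear camera response. Check that your uniform reference is bright at 45°, and if a patterned cell or the reference is dim, use a broader filter or shift the band by roughly 50–80 nm.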